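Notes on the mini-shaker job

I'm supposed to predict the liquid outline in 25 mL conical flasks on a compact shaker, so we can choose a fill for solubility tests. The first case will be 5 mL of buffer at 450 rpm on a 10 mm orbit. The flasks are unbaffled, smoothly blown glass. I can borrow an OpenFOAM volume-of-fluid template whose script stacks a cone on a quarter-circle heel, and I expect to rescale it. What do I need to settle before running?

Rescaling would preserve the abrupt change of slope at the top of that heel, which my flasks don't have. With 40 mL of water in a 250 mL flask at 250 rpm, this kink gives OpenFOAM a false shoulder and a low crest and tail, about 15 mm out at the worst point. A tangent junction removes the shoulder and most of that error. I can't carry the number over to such a small vessel, but any similar bias would tempt us to overfill.

I'll therefore edit the script first. Taking R as maximum inner radius, r as heel radius and α as cone angle from vertical, I'll extend the arc to 90° + α. The cone will begin at height r(1 + sin α) and radius R − r(1 − cos α).

If a shoulder shows up anyway, I won't assume the join is faulty, since smooth walls can give irregular tails at 450 rpm. To find out, I'd run sharp and tangent versions with identical mesh settings and overlay their outlines at several wall distances. The fill will be chosen from the tangent model.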